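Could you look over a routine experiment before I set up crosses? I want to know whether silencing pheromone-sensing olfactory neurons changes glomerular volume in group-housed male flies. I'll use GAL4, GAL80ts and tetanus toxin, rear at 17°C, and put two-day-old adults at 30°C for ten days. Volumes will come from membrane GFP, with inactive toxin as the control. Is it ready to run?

Look at how much you are asking those neurons to endure before you measure them. A blocker applied hard for days can go beyond pausing a function and harm the cells that perform it. In young liver flukes, prolonged high-dose hydroxyurea leaves division suppressed days after washout, possibly because the supposedly paused cells have died.

Your blocker is the toxin, and your volume is drawn from the axons containing it. Injury would probably shrink or deform that outline, and you would report an effect of silencing. Your control can't expose the error, since it lacks both activities.

Tetanus toxin damages olfactory axons even with adult-only expression, and youth and heat both make it worse. Revise the schedule to about eight adult days at 17°C, then four at 27.5°C, for both genotypes. With your driver, first check blind for beaded, fragmented or missing axons, and confirm the block in projection neurons. If both checks pass, dissect around day 12 and compare raw volumes.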